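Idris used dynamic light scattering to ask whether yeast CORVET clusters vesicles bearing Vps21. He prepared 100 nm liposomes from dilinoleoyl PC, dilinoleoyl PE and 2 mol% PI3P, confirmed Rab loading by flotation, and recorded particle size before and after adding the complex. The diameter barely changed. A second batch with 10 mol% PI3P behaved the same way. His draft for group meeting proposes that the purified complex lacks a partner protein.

Neither batch gave CORVET a fair chance, so the missing partner is premature. Efficient tethering calls for both high PI3P, around 10 mol%, and a suitable surrounding membrane. Plain dilinoleoyl PC/PE fails even at that level, and changing the detector does not remove the requirement. Borrowing a standard vacuole recipe unchanged would leave him five- to tenfold short of PI3P.

Idris should keep 10 mol% long-chain PI3P and build the complete background around it. That means 37.6% PC, 18% PE, 4.4% PS and 2% PA, all dilinoleoyl, plus 18% soy PI, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE, with a dye that his laser does not excite. He should avoid palmitoyl-oleoyl substitutes, which also fail.

He can then load one Vps21 per 1,000 lipids, give 0.17 mM lipid 10 minutes with 100 nM CORVET at 27 °C, and compare sizes with samples lacking Rab or complex. Support for this recipe is narrow, so varying PI3P against PC within the full mixture would show how well it suits his conditions.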